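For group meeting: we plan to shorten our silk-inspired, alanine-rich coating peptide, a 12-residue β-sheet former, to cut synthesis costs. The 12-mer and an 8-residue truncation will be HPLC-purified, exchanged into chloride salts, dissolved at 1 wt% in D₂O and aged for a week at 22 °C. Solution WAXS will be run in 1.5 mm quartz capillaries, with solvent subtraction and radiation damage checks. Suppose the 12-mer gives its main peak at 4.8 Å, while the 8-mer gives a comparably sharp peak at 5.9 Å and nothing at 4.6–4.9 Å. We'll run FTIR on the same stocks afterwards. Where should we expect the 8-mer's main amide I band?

Losing the 4.8 Å peak invites us to say that the 8-mer has stopped forming sheets, so we should ask what each instrument responds to. Amide I reports local hydrogen bonding and coupling between carbonyls. A diffraction peak also depends on how neighbouring sheets line up, and its intensity can vanish while every hydrogen bond remains.

That matters with alanine. Its small side chains let sheets stack closely, at roughly 5 to 6 Å, so 5.9 Å is a plausible stacking distance with a few bulkier residues present. If successive sheets are staggered by half a strand spacing, their contributions near 4.7 Å cancel, and intensity appears in mixed reflections nearer 4.3 to 4.4 Å. Silk crystals behave much like this. Our shorter peptide could simply form better stacked sheets than the 12-mer.

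Could it be helical instead? Eight residues make a poor α-helix in water, and packed α-helices should give a strong spacing of 7.5 Å or more. Packed polyproline II chains are harder to exclude on one reflection, but we have less reason to expect them from a truncated sheet former. Free coils cannot produce a sharp peak. Residual trifluoroacetate, which would intrude near 1673 cm⁻¹, is dealt with by our chloride exchange.

The doubt that survives is how much peptide has assembled. Sharp WAXS features pick out the ordered material, whereas FTIR counts every chain, and similar peak widths say nothing about amounts. Truncation raises solubility, so a dissolved majority could dominate near 1645 cm⁻¹. Still, a clear peak from only 1 wt% suggests substantial assembly, and the narrow sheet band stands taller than a broad coil band of equal area.

We should expect the main band near 1620 to 1625 cm⁻¹ in D₂O, indicating β-sheet, perhaps with a dissolved-peptide shoulder. We'd give that about two chances in three. We should resuspend the stock before sampling, so that settled assemblies reach the cell.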